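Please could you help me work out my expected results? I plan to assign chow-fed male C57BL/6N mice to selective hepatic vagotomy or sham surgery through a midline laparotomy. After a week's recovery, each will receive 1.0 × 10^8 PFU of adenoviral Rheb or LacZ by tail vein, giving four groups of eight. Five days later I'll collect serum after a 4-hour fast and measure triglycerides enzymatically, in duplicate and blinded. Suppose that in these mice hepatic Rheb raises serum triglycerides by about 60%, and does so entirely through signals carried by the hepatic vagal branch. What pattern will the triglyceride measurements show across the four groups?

If the whole effect travels through the hepatic vagal branch, I expect cutting it to prevent the rise even though the liver still expresses Rheb. The virus reaches hepatocytes through the blood, so its delivery should not depend on the nerve.

I do wonder whether surgery could shift baseline triglycerides, since this branch also supplies parts of the stomach and duodenum and could influence feeding. But selective section leaves the main gastric branches intact, and sampling comes twelve days after surgery, following a standard fast. Any shift should be small beside 60%, and the vagotomised LacZ group will reveal it.

Could the signal survive the operation? Substantial sparing or regrowth of fibres would leave a partial rise, but a proper transection interrupts both sensory and motor fibres, and functional reconnection within twelve days is unlikely.

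Setting sham LacZ to 100, I therefore predict about 160 for sham Rheb, 100 for vagotomy LacZ and 100 for vagotomy Rheb. Only the sham Rheb group should be elevated, giving an interaction between surgery and vector in which vagotomy abolishes the Rheb effect.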